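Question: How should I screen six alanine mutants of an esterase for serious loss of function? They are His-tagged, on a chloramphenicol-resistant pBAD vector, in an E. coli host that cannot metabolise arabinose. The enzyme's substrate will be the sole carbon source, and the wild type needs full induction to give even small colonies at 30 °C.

Best answer: You are counting on a small change to silence something, which can fail when a trace of activity gives a full response. In neuronal tracing, a supposedly silent gene apparently makes enough receptor to let tracer into the wrong cells. Likewise, cells need so little biotin that an overproduced biotin-pathway esterase can support growth without its catalytic serine.

That requires capacity to spare, however, and you have none. Your enzyme supplies all the cell's carbon, and the fully induced wild type barely keeps up. A mutant with a sliver of that activity will fall far short.

Induce everything fully, streak the mutants beside wild type and empty vector, and take those that fail as your candidates.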